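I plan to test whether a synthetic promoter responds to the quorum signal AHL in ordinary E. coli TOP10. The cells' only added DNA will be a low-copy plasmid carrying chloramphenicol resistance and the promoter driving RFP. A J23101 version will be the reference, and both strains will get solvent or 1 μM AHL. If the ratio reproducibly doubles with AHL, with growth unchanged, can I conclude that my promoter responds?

Best answer: Whenever a result is scaled to something that also experiences the treatment, ask whether the scale could have shrunk. A drug-resistant topoisomerase can look sensitive for that reason, since its half-maximal dose is defined against its own collapsed maximum.

J23101 does have such a weakness. AHL together with the regulator LuxR can repress it, so an identically treated reference can make an unchanged promoter look induced. Both components are required, though. E. coli has no luxR gene of its own, your plasmids supply none, and AHL alone doesn't repress J23101 in TOP10.

So yes, a doubling would support a response by your promoter, although it wouldn't identify the mechanism. Treat both strains alike and calculate the ratio as you intended.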